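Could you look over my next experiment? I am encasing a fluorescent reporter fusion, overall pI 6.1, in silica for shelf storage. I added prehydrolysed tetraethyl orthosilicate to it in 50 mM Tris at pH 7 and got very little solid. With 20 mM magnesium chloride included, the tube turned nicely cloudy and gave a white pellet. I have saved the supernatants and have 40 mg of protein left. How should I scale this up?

Assay those supernatants before committing any more protein. Magnesium can produce a convincing pellet while most of the protein stays behind. At pI 6.1, your reporter probably attracts negatively charged silica too weakly in Tris, and the particles may remain small enough to pass through a filter.

1. Exchange an aliquot into 50 mM glycine at pH 7.4, leaving out Tris and all additives. This is the change most likely to bring capture close to complete. Monitor the pH, which glycine holds poorly here.
2. Alongside it, prepare plain Tris and Tris with 20 mM calcium chloride, a better reserve option than magnesium. Use 1 mL at 1 mg/mL, with matching protein-free blanks. Glycine has little track record, so this comparison matters.
3. Add your prehydrolysed reagent at 1:50, wait one hour, centrifuge at 14,500 × g and rinse with water.
4. Calculate the captured fraction as 1 − (protein mass in supernatant and rinse)/(starting mass).
5. Scale up the winner, collect on 0.7 μm glass fibre, check the filtrate for protein, wash and dry for 24–48 hours.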